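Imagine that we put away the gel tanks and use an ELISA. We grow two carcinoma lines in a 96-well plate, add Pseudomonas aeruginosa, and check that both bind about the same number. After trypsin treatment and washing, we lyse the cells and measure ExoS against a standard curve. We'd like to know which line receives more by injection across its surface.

A lysate keeps no record of how a protein entered the cell, however precisely you measure it. In one rat carcinoma pair, similar binding accompanies several-fold differences in both uptake and protected ExoS on blots, for reasons still unsettled. An ELISA leaves the same ambiguity. So label external bacteria in companion wells, fix, permeabilize and label all bacteria in a different color. Count those missing the first label as internal. Say "surface injection" only when both lines have essentially none and binding and viability agree. Otherwise, give both counts and call your signal protected, cell-associated ExoS.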